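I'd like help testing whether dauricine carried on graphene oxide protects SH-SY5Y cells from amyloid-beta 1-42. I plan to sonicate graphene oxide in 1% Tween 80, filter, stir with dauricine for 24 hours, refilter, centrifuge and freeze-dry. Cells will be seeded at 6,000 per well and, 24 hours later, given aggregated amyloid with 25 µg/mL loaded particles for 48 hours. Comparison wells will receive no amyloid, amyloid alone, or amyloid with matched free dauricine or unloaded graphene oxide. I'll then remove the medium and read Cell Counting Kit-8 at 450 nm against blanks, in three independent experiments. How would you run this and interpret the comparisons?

I'd run it as planned, and read a higher signal with loaded particles than with amyloid alone as protection. Measure drug loading so that free dauricine and unloaded graphene oxide match their amounts in 25 µg/mL of formulation, and process both particle preparations identically. Use one amyloid preparation per experiment, at a dose lowering the signal by roughly 30–50%, with about five wells per condition. Remove the medium gently, add fresh medium with 10% CCK-8, and read after one to three hours within the linear range. Subtract blanks, normalise to no-amyloid wells and analyse the three experiment means as your replicates.

Amyloid alone against no amyloid establishes the injury. Free dauricine and unloaded carrier, each against amyloid alone, show their separate effects. Loaded against unloaded particles shows what the drug contributes, and loaded particles against free dauricine shows whether the formulation improves on it.

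Could carrier toxicity hide protection? Graphene oxide can stress cells, but your dose is below 25 µg/mL once the drug's mass is subtracted, a level at which dispersed material in serum-containing medium usually has modest effects. Centrifugation also leaves most free Tween in the supernatant. More decisively, your unloaded wells share the carrier dose and amyloid exposure, so appreciable harm would show as a fall below amyloid alone, and the loaded-versus-unloaded comparison would still reveal the drug's benefit.

If loaded particles consistently beat both components, conclude that the formulation better preserves metabolic viability under amyloid exposure.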